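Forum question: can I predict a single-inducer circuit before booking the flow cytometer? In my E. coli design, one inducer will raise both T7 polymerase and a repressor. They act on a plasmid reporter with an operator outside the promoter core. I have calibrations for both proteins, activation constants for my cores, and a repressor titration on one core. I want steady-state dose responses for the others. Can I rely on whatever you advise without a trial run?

Best answer: You can rely on T7 promoters leaking at saturating repressor, increasingly with drive, x = polymerase level/activation constant. Competitive binding alone overestimates repression and misses that output can climb again at high co-induction.

Add δx outside the binding fraction, fitting δ for your repressor and operator arrangement. This captures the rise, usually with errors within 1.5-fold averaged over the curve.

That average doesn't guarantee your floor, which needs a trial. Run no-polymerase controls and one very different core. Reuse δ if its predicted floor matches, and otherwise measure each condition.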